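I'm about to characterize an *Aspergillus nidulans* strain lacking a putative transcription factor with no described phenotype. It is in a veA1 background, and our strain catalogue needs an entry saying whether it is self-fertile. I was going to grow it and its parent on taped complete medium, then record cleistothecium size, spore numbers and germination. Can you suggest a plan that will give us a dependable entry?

Selfing under tape is the usual test, but it can make a mutant look less capable than it is, even beside a thriving parent. Strains deleted for hmbB make only barren or stunted cleistothecia on ordinary plates, sealed or otherwise, yet form a few full-sized ones at the colony edge on deep, unsealed agar.

Is deep agar sure to help yours? No. The benefit is not established for your gene, and even hmbB mutants keep their poor spore viability.

Grow your mutant and its veA1 parent in triplicate on ordinary taped, ordinary unsealed and deep unsealed plates, the last holding 40–45 mL of complete medium per 9 cm dish. Allow free colony edges and incubate with lids on at 37 °C in darkness. After two and four weeks, score size, spore count and viability at the edge and centre.

If the parent fails, fix the culture first. If the mutant alone fails throughout, enter a defect under these conditions. Otherwise, keep tape if it performs equally well, or switch to whichever unsealed setup consistently wins.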